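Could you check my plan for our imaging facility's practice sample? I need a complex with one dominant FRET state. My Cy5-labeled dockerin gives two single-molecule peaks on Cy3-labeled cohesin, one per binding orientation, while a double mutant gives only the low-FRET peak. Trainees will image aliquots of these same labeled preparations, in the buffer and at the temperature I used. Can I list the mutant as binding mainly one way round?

Yes. A missing peak can mislead when a mutant will later be used without dyes, because a dye may have helped suppress that orientation. Your trainees will use the very labeled proteins you measured, under the same conditions, so any dye effect is part of the sample and your fractions apply directly.

Select molecules with an active donor and acceptor, fit the histogram using the wild-type peak positions as guides, and divide each area by the total. Record the dominant fraction and your detection limit for the other, then aliquot the mutant.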